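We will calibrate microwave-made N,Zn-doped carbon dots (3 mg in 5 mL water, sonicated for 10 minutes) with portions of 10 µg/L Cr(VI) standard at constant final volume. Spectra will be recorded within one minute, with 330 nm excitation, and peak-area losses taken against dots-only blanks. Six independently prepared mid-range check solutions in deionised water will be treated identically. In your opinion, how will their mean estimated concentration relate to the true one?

Your checks share the standards' solvent, dot loading, final volume and handling, so a bias needs something that acts differently on the two sets.

One candidate is timing. Quenching may be incomplete within a minute, particularly if it involves adsorption or reduction of Cr(VI) at the dot surface. However, standards and checks read after the same delay reach the same fraction of their final response, which the slope absorbs. A 10% bias would require roughly a 10% systematic difference in that fraction. With identical treatment, small timing differences should mainly add scatter.

The other is the size of the signal. Your concentrations are below about 0.2 micromolar, where chromate absorbs well under 0.1% of the excitation light in a standard cuvette. The response must therefore come from efficient quenching, and you are measuring it as a difference between two larger peak areas. If the mid-range loss were 10%, an uncorrected 1% change in lamp output or dot loading would give roughly a 10% concentration error. Blanks from the same dispersion, read alongside the solutions, should remove most of that drift. A response too weak to use would already be evident as a flat or noisy calibration, and nothing here pushes the checks consistently in one direction.

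Given a usable calibration, I expect the mean of the six estimates to lie close to the true concentration, with recovery near 100% and no systematic high or low bias beyond calibration and pipetting uncertainty. That will establish recovery in deionised water under these conditions.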